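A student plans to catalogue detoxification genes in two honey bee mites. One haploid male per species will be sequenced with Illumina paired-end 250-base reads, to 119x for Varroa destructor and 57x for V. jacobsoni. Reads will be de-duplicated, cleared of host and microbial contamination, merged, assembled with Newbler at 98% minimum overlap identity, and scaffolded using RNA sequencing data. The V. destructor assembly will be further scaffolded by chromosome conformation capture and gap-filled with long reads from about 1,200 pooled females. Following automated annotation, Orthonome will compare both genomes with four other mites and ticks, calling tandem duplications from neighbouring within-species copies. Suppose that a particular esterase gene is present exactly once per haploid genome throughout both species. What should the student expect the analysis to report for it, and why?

I start with what Orthonome actually sees, which is annotated gene models and their positions. It would call a tandem duplication if two similar models lay next to each other in one species. So if there is no real duplicate, what could supply a second model?

My first thought is that the assembler could write one locus twice. That usually happens when two alleles differ enough to be assembled separately, and a 98% overlap threshold could encourage it in a heterozygous sample. But each assembly here comes from one haploid male, so there is no second allele. Illumina errors are generally well below 2%, and both 57x and 119x give ample depth for a consensus across unique sequence.

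The 1,200 pooled females do bring in other haplotypes, so I consider them separately. Their reads only fill gaps in an existing assembly. To create a second esterase, a faulty fill would have to fall at this locus and repeat much of the gene. That can happen occasionally across a genome, but it is unlikely for any particular gene. Chromosome conformation data order and orient contigs without adding copies.

I also wonder whether annotation could split the gene into two neighbouring models, especially in the less contiguous V. jacobsoni assembly. RNA-based scaffolding helps keep exons together, and split pieces would match different parts of the protein, so they would look like fragments. A false full-length duplicate would instead tend to show about half the normal male read depth on each copy.

I would therefore expect one esterase gene in each species, paired as one-to-one orthologues, with no tandem duplication reported and ordinary single-copy read depth. The haploid starting material removes the main source of false duplicates. Counts in the other four species will depend on their own histories and assemblies.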